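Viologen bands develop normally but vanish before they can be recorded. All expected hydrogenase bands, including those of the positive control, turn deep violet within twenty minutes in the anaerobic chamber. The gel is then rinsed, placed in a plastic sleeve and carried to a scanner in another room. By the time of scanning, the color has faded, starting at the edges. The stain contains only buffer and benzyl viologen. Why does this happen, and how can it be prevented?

Oxygen is erasing the bands. The violet color is the reduced benzyl viologen radical, which air rapidly oxidizes back to its colorless form, and fading from the edges fits air entering the sleeve. Rinsing makes it worse by washing out dye and, if the rinse is not anoxic, adding oxygen. Your enzymes and stain are working normally.

The best fix is to add 2,3,5-triphenyltetrazolium chloride (TTC). Reduced viologen converts it to an insoluble red formazan that survives in air.

- Prepare your usual anoxic buffer with 0.5 to 1 mM benzyl viologen and 1 mM TTC, protected from light.
- Develop the gel under the usual hydrogen atmosphere until the red bands are clear. Alternatively, let the violet bands appear first and then add anoxic TTC.
- Stop before the background turns pink or strong bands saturate, using the same time for gels you will compare.
- Remove the gel, rinse it in several changes of water and scan it that day. Store it wet and in the dark.

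If you have no TTC, or want to avoid precipitate in bands you will recover, photograph the unrinsed gel inside the chamber on a white tray or LED pad. A fixed camera position and manual exposure work well, even through the window. Taking pictures every five minutes also captures strong bands before they saturate and weak ones as they emerge.

If you must scan a gel stained with viologen alone, skip the rinse and heat-seal it inside the chamber in a clear oxygen-barrier pouch with a little stain. Ordinary polyethylene sleeves let oxygen through even when closed. Bring the pouches in at least a day early, since plastic releases oxygen, and have the scanner ready before you leave.

A recently faded gel is worth returning to fresh anoxic stain under hydrogen. Many NiFe hydrogenases recover after a lag, whereas FeFe enzymes are often permanently damaged, so use recovered bands for position only.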